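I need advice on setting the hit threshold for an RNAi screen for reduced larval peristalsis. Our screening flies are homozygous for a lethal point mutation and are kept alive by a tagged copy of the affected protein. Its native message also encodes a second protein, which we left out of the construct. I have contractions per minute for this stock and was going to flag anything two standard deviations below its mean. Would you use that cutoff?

First remake the stock with both coding sequences intact and naturally arranged, unless measurements show the second protein is spared. The mutation may deplete it too, leaving viable but slow larvae whose low mean would hide hits.

This is not established for every allele. Run replicate westerns on wild type, mutants before they die, and both rescues, dividing each partner-to-loading ratio by wild type's. Once your stock is near 1 and contracts like background-matched wild type, recalculate the cutoff from its control RNAi larvae and retest the hits.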